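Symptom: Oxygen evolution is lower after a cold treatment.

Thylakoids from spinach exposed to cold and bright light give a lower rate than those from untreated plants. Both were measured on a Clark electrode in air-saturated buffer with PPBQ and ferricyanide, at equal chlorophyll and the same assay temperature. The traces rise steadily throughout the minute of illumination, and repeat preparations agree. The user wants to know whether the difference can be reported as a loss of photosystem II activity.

Such traces arise as photosystem II splits water and passes electrons to the added acceptors, while the electrode records oxygen made minus oxygen used. A lower slope can therefore mean less production or more consumption.

Consumption is a serious problem with pine thylakoids, particularly after cold acclimation. They take up oxygen in the light despite these acceptors, so their traces can bend over or reverse. That material calls for nitrogen purging to zero before and just after sample addition.

These thylakoids come from spinach, which lacks that strong competing uptake under these conditions. Purging would make little difference, and the steadily rising traces fit the ordinary interpretation.

Keep the measurements made in air. Fit the initial linear slope and subtract dark drift. Multiply the result in nmol/mL/min by the chamber volume in mL and by 60, then divide by µg of chlorophyll to obtain µmol O₂ per mg chlorophyll per hour. Compare the independent preparations, and report the decrease as reduced photosystem II activity after the treatment.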